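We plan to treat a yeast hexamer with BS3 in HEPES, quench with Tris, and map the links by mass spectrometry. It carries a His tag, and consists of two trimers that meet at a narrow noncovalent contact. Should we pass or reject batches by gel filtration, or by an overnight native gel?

Best answer: Amines in the buffer are the usual worry, but your Tris arrives only at the quench. I'd think more about asking a weak contact to survive a long separation. Handling can remove whatever is loosely held, which then seems to have been missing already. Heart tissue cultures can look exhausted after enzymatic harvesting, probably because the enzyme also takes away the coating that their cells grip. Your trimer contact is similarly exposed, so the gel could overstate dissociation and cost you good batches.

Choose gel filtration. A DSSO-treated complex can split during native electrophoresis while staying assembled in solution, possibly because modified lysines weaken an unbridged contact. With BS3 that is only a suspicion, which the column can test. Run treated and untreated protein at similar concentrations in physiological buffer, on a resin that resolves trimers, hexamers and dodecamers. If the peaks match, collect the hexamer and digest it, whatever a gel shows. Expect that so narrow a contact may yield few links even from a good reaction.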